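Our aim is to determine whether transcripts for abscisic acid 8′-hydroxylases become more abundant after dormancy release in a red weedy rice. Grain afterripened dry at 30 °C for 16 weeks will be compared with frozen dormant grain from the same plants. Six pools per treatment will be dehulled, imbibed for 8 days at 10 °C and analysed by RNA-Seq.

We will seek advance approval to submit RNA with integrity numbers (RIN) near 6. Such afterripening leaves one red rice, possibly among others, fully germinable but about two units below dormant grain, even after this long soak. Standard exclusion rules could therefore erase our comparison.

Both treatments will be piloted together. Any gap will prompt re-extraction of both with an alternative protocol for starchy grain, which we will adopt, with the standard cutoff, if scores recover. If only afterripened pools remain at 6–7, all twelve will be sequenced identically, and the hydroxylase results will identify RIN as confounded with dormancy status.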